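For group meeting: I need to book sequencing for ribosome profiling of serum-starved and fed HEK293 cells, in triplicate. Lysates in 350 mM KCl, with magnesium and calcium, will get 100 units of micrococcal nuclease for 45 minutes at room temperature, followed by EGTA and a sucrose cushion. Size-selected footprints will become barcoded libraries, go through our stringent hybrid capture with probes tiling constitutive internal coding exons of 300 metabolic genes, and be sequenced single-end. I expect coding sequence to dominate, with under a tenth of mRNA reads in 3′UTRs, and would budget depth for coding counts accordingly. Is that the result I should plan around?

My first concern is what, besides a translating ribosome, could leave a footprint-sized fragment. Micrococcal nuclease has a strong sequence bias and can spare structured or protein-bound RNA, some of which could pellet through the cushion with larger complexes. The 350 mM KCl should strip many loosely bound proteins, but it could also slow digestion. In a whole-transcriptome library, I would therefore hesitate to promise a small 3′UTR fraction.

These libraries are captured before sequencing, though, and the probes cover only constitutive internal coding exons. A 3′UTR fragment has nothing to hybridize to, however abundant it is in the lysate. Could it come along as flanking sequence? That happens with long inserts, but footprints of roughly 30 to 35 nucleotides barely extend beyond a probe, and stop codons usually lie in the untargeted last exon. Cross-hybridization and molecules chaining together through their adapters could carry some through, but stringent washing and the usual adapter blockers should keep that minor.

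Could coding footprints go missing instead? Short inserts hybridize less stably, so AT-rich ones may be recovered poorly. That bias should be similar in fed and starved cells and would not turn the library into UTR reads. Starvation should lower translation, and residual rRNA will cost some depth, but neither is likely to overturn the proportions among captured mRNA reads. The capture does mean that a high coding fraction will reflect the probe design, so it cannot by itself demonstrate clean footprinting or empty 3′UTRs.

Yes, this is the result to plan around. I am confident that coding sequence will dominate, and I expect 3′UTRs to contribute well under a tenth of mRNA reads. I would book the sequencing as planned, budgeting for coding counts across the 300 genes with the ordinary allowance for duplicates and off-target reads.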